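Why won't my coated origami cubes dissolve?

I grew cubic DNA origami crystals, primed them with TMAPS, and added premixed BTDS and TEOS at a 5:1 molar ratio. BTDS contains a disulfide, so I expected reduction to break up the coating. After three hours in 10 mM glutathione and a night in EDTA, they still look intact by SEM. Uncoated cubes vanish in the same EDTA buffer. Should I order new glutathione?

Suspect the TEOS first. Although it is only a sixth of your mixture, it probably lays down uncleavable silica before much of the bulky BTDS attaches. Cutting disulfides then leaves the cubes standing.

Switch entirely to BTDS, and use plenty because it builds slowly. For 40 µL of crystals at 30 nM monomers, add 0.75 µL of TMAPS (1:9 in methanol) and shake for half an hour at 4°C. Pipette in about 1.9 µL of neat BTDS, step up to room temperature across about eight hours, and leave shaking overnight.

Repeat your three-hour treatment with freshly dissolved glutathione, keeping an untreated portion. Wash, then give both at least three hours in magnesium-free Tris-acetate-EDTA, with bare and TEOS-only cubes as references. By SEM, only bare and reduced BTDS cubes should be gone. Losing the untreated portion means you need more BTDS or longer coating.

This explanation isn't proven, and reports on blends are few and conflicting. Run your old batch in parallel with the same glutathione to check it.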